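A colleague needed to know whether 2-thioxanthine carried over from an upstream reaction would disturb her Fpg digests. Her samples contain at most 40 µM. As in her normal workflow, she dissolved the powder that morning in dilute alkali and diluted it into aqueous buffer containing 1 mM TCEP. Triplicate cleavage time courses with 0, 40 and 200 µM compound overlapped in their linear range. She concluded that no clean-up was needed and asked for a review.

Most people would first spike the compound into a digest and compare rates with a blank, and here that is the right test. She covered five times the greatest expected carry-over and measured before the reaction reached its plateau, where inhibition could have been hidden.

Trouble with 2-thioxanthine arises when a stock, typically one kept in DMSO, has accumulated the disulfide. That species can oxidise Fpg's zinc finger, and an equal amount of thiol gives poor protection. Her compound is made up fresh in water and kept with at least a fivefold excess of TCEP, both in this test and in real samples. It therefore stays as the reduced thione, which is not expected to inhibit at these concentrations. There is no loss of activity to explain, and measuring zinc release would not change her decision.

She can run the digests without clean-up, keeping her usual no-enzyme and damaged-DNA controls. The protocol should record how the solution is prepared and state that carry-over was checked up to 200 µM. Her conclusion stands.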